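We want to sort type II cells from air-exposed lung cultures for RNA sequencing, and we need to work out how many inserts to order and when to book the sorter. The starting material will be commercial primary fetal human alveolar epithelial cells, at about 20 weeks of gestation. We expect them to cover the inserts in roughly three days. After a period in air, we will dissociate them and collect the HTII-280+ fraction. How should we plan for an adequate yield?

Begin with what makes up the yield. With n inserts of area A, a total cell density D, an HTII-280+ fraction f and a recovery r through dissociation and sorting, the number collected is n × A × D × f × r.

Confluence tells you that the area is covered. It does not tell you that f has finished rising. In these cultures, type II cells accumulate after the sheet closes, and they become more numerous submerged than air-exposed. Lifting on day 3 therefore probably lowers the yield. Submersion might encourage type II cells to divide, or apical supplements might switch on the marker in immature cells, but the schedule is the same under either explanation.

Next, consider how f changes. Under medium it reaches about a tenth at days 7–14, peaks around day 14 and then declines. This sets both ends of the submerged period. After a day-14 lift the population persists, so it can be built first and exposed to air afterwards.

The procedure follows from this.

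1. Coat inserts with growth factor-reduced Matrigel and seed 50,000–60,000 cells/cm².
2. Use alveolar epithelial cell medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide throughout. Without these additions, submerged cells become spindle-shaped within about five days.
3. Keep both chambers filled for 7–14 days, and no longer.
4. Remove the apical medium and culture for another 7–14 days.
5. Measure D, f and r on spare inserts taken through the same schedule, using 0.1 as a rough value for f until you have your own.
6. For a target of N sorted cells, calculate n = N/(A × D × f × r) and round up.

To harvest from a population lifted near its peak, move the inserts to air on day 14 and book the sorter between days 21 and 28.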